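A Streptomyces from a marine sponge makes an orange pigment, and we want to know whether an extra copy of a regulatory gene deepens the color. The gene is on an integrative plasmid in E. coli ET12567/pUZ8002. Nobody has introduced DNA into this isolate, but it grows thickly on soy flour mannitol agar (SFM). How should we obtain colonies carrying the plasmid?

Colonies recovered equal viable recipients × fraction acquiring and integrating the plasmid × fraction of those growing out and being recognized.

Thick growth says nothing about either fraction. Agar can support growth yet yield no exconjugants, and more spores cannot rescue a zero. Therefore, mate on casein starch agar alongside SFM immediately, both with 10 mM MgCl₂. Evidence across isolates is thin, so let your counts decide.

Also try the methylating donor S17-1, which can raise the first fraction over tenfold. Protect the second by waiting at least ten days and restreaking shiny, nonsporulating colonies on selective agar without added magnesium or calcium.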